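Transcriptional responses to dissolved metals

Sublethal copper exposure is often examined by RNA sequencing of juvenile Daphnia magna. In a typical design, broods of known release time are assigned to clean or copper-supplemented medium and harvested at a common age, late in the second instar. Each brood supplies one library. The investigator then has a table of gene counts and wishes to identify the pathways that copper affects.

A direct contrast assumes that equal age means equal progress toward molting. Yet timed Daphnia broods can separate into molt sub-stages whose expression differences exceed a treatment's. When exposed animals trail behind, normal premolt genes seem inhibited, however many replicates are used.

Phase is therefore measured in every library with kkv and nvd1, two transcripts that increase from postmolt to premolt. Display their levels on a principal component plot of some 500 variable genes, identify sub-stages, and count each treatment's broods in them. Restrict contrasts to sub-stages replicated in both treatments, documenting exclusions. An unsplit set stays whole.

Remaining variation is summarized by the first principal component of the markers' variance-stabilized counts. With this score as `phase`, a likelihood-ratio test compares `~ phase + copper` with `~ phase`. The result is interpretable only when scores overlap between treatments, and it omits anything copper does by delaying the molt.

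The procedure has support from only one D. pulex clone. In D. magna, verify the markers by sampling across an instar.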